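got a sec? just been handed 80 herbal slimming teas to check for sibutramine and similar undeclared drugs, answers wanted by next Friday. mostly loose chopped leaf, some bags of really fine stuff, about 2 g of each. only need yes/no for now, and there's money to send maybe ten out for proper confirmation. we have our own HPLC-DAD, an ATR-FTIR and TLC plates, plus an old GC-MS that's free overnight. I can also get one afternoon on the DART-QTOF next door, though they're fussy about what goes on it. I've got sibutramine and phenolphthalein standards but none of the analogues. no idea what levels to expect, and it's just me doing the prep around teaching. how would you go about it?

I'd screen methanol extracts on the GC-MS, since it runs while you're away and its library can flag drugs you have no standards for. Cover phenolphthalein by TLC, as it behaves poorly on GC.

1. Crush and mix each tea, including the dust, where added drug collects. Sonicate 200 mg in 2 mL methanol for 15 minutes, centrifuge, filter and dilute a portion tenfold.
2. First try one tea spiked with both standards at 0.1 mg/g. Effective doses usually mean mg/g levels, but dilute less if you miss the spike.
3. Inject 1 µL splitless on a 5% phenyl column, ramping from 80 to 300 °C at 15 °C/min with a five-minute hold, scanning m/z 40 to 500. Allow three or four nights, with a blank and standard every ten samples.
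4. Check m/z 114 for sibutramine and 100 and 86 for its desmethyl and didesmethyl analogues, then library search other peaks. Rerun hits following strong positives to exclude carryover.
5. Run undiluted extracts on silica beside phenolphthalein, starting with 1:1 hexane/ethyl acetate. Dilute sodium hydroxide turns it pink. Match the position, since senna pigments also redden.

If 80 extractions is too much, ask next door about screening dry tea in folded filter paper cones, which retain the particles that even whole leaves shed into a DART inlet. Put 10 mg in the tip, clamp it shut on the gas axis and try 350 °C for 30 seconds. Sensitivity for these drugs is uncertain, so check an empty cone and your spiked tea first.

Send out suspected analogues, ambiguous results and a couple of clear positives, and report negatives as "not detected". HPLC-DAD is your fallback if the GC-MS struggles. Use spare DART time for filtered extracts with unexplained peaks, and skip FTIR, which misses low levels.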